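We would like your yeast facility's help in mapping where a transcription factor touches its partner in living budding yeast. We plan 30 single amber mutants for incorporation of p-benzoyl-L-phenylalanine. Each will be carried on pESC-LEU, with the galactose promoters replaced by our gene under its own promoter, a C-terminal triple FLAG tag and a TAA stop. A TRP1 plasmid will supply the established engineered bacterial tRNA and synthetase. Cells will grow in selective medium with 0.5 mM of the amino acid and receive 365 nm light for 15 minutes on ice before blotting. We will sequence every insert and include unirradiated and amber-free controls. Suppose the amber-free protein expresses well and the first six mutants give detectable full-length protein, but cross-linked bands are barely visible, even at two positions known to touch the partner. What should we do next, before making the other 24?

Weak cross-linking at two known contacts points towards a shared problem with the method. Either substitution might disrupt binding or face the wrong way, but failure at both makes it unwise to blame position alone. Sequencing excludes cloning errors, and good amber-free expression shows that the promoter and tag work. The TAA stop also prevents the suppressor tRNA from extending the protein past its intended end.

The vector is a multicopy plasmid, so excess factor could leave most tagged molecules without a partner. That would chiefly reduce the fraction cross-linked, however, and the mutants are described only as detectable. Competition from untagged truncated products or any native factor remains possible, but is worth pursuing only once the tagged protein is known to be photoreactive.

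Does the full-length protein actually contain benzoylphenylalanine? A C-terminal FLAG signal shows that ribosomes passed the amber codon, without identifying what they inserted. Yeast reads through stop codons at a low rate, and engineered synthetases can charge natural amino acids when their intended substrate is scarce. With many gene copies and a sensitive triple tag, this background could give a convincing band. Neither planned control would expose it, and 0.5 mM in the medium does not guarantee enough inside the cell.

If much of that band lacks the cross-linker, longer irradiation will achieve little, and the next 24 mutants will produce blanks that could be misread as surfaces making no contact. One cause of poor incorporation has been found experimentally with this vector and could not be inferred from the blots. The LEU2 region of pESC-LEU carries a leucine tRNA gene, often unannotated, that can greatly reduce benzoylphenylalanine incorporation. The evidence is qualitative and the mechanism unknown, but every mutant would inherit the gene, so it should go before anything else is optimised.

The gene starts 463 nucleotides upstream of the LEU2 start codon. It can be inactivated by removing the segment between its HpaI and SfoI sites and religating the blunt ends, provided neither enzyme cuts elsewhere in the construct. Otherwise, inverse PCR can delete it while sparing the LEU2 promoter. The junction should then be sequenced.

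The two known contact mutants should be rebuilt on that backbone and compared with the originals, each grown with and without 0.5 mM amino acid and irradiated as before. Competition from untagged protein becomes worth pursuing if incorporation is sound but cross-links stay faint. The other 24 should be made on the repaired vector once a known contact gives a clear band requiring both the amino acid and light.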